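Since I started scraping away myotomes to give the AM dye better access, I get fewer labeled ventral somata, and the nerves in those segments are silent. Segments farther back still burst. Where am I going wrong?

You're most likely tearing the motor axons as you scrape. They leave the cord in the ventral roots and run along the inner face of the myotomes before branching into them, so removing muscle easily takes the nerve too. That silences the segment and probably removes the dye's route in, since AM dye on muscle is thought to reach the somata along those axons. Injured motor neurons also retain dye poorly. Bursting farther back shows that the fish and its swim circuit are working, and that the damage is local.

Go back to removing only the skin, on both sides, over the segments you want to record. In zebrafish at 4 to 6 days, that's enough access to load most local motor neurons and few other cells. Dissolve 50 µg of Calcium Green-1 AM in 20 µl of Pluronic F-127:DMSO (1:4), dilute 1:50 in Ringer's, and bathe the intact muscle for a full hour in the dark, then wash well. With other dyes or older fish, check selectivity against a motor neuron label in another color.

If you want interneurons too, slip a fine pipette tip into the cord from the dorsolateral side, about a segment from your imaging field, and deliver 0.5 to 1 mM AM dye with Pluronic in brief pulses of a few psi. Back off if the tissue visibly swells, then allow about an hour for loading. If you do need a window, keep it to one or two segments and remove only the dorsal muscle over the cord. Loosen the fibers at their ends and lift them with gentle suction, leaving everything at and below the horizontal myoseptum alone.

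To confirm the cause, record from one segment's nerve after skinning, again after scraping, and again after adding dye. Silence straight after scraping means mechanical damage, though reseat the electrode first, since losing the muscle can spoil the seal. Swollen or grainy somata suggest you've also bruised the cord. If bursts survive the scraping and vanish only with dye, the exposed cord is probably getting too much DMSO, Pluronic or pressure, so dilute the mix and apply it more gently. Don't wait for torn segments to recover during the session.

If loading stays poor with the muscle intact, backfill the motor neurons with a small muscle injection of about 10% Calcium Green-1 dextran the day before. That also injures some axon branches, so take your nerve recording from a neighboring segment.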